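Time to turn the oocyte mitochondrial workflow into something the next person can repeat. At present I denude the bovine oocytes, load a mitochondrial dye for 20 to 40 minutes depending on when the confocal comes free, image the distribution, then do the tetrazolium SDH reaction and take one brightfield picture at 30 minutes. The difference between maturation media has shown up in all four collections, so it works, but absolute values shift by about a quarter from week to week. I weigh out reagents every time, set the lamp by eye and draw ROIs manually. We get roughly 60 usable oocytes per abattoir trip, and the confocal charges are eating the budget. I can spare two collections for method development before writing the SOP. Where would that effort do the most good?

Spend most of it standardising the SDH readout, as lamp setting and reagent preparation are your likeliest sources of drift. Beforehand, freeze single-use reagent aliquots, lock illumination and exposure, and write an ROI macro that calculates optical density from blank and dark images.

Use collection one to image every five minutes at a fixed temperature, checking that 30 minutes is still linear. Include about ten oocytes with malonate for background. Split the rest between dye and mock loading, fixed at 30 minutes. MitoTracker Green can lower SDH activity despite washing, though this is uncertain for oocytes and other dyes. If stained oocytes read lower, measure SDH in unstained ones and distribution in a separate group. Compare widefield with confocal on the same stained oocytes. If distribution scores agree, drop routine confocal. Otherwise, book one slot for a subset.

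For collection two, have a colleague follow your draft unaided with both media, about 25 oocytes each plus blanks. Report results relative to the same day's control medium, since ovary batches will still vary.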